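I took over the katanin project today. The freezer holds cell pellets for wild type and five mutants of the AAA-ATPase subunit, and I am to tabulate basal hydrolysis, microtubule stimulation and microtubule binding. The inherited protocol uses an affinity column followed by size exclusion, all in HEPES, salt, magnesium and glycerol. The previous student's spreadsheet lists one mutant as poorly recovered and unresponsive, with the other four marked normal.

My first instinct is to run all six through that protocol together. However, it contains no nucleotide, and the mutants may tolerate its absence unequally. I could reproduce the spreadsheet perfectly and still misclassify them. I cannot count on ATP added at assay time to reset them.

I will therefore halve every pellet before lysis, wild type included. One half gets the inherited buffers, and the other gets the same buffers plus 1 mM ADP all the way through size exclusion. The four "normal" mutants need this too, since a protein that purifies well can carry a hidden defect.

I will record yields by Bradford, because ADP absorbs ultraviolet light, and bring all assays to the same final ADP concentration. My table needs basal rate, rate with saturating microtubules, their ratio and binding, each compared with wild type from the same condition across independent preparations.

Defects that appear both ways will be my firmest assignments. The evidence for this effect is limited to one ATPase, so I will start with wild type and the unresponsive mutant to see how katanin behaves.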